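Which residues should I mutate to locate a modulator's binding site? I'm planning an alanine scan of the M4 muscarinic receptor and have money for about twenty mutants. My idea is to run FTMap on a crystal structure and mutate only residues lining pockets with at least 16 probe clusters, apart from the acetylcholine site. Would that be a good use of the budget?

You could miss the site entirely. That cutoff is for soluble proteins, and a sizeable minority of real GPCR allosteric pockets fail it, including one in M2. Run FTMap and FTSite on the seven-helix domain and keep interior pockets ranked in either program's top three, even with only about ten clusters. Known sites usually rank there, though mostly in crystals solved with their modulator. Drop the acetylcholine and lipid sites, keep any others reaching 16, and spread your mutants across the remaining pockets to test each one.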